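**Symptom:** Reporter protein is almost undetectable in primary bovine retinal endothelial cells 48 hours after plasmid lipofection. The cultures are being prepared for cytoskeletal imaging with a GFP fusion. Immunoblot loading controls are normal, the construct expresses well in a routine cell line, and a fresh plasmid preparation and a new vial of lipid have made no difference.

**Likely cause:** The cells sense incoming DNA and suppress its expression through TBK1/IKKε, which fresh reagents cannot prevent.

**Remedy:** Limit plasmid to 2.5 µg per million cells. Supplement complete medium with the kinase inhibitor MRT67307 at 5 µM immediately before lipofection. Rinse away complexes at 4 hours and **restore the 5 µM inhibitor**, because brief exposure is ineffective. Go drug-free at 24 hours and image a day later. The severalfold gain typical of human aortic endothelium is unconfirmed for these cells, so blot a titration from zero to 5 µM.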